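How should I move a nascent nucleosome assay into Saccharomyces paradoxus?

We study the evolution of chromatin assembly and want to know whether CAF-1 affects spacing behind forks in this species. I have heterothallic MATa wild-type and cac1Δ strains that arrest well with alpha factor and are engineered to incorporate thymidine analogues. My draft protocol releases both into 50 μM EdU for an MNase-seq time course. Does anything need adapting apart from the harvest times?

The label is the main thing I would change. In S. cerevisiae, those conditions work for wild type but can leave cac1Δ with an active checkpoint and a badly impaired S phase. If your mutant responds likewise, you could mistake replication stress for an assembly defect, however late you harvest.

That warning comes from a qualitative observation in one mutant, and it may not carry over to your species. Test both strains with and without EdU, following DNA content and Rad53 phosphorylation. Lower doses and pulse-chases are unvalidated and need the same test.

An isotope shift in both strains avoids the issue because it preserves DNA chemistry. Use these S. cerevisiae settings as a starting point.

1. Grow cultures at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until the DNA is uniformly heavy. The deuterium helps short fragments separate.
2. Add alpha factor for 90 minutes in that medium.
3. Filter, wash and keep the cells arrested for 60 minutes in light rich medium.
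4. Wash out the pheromone and release into light medium at 23°C, with no analogue.
5. Fix at about five-minute intervals from 33 to 60 minutes, then at 80, adjusting to your species' S phase.
6. Digest with MNase, purify the DNA and load it into 1.4 g CsCl per gram of Tris-EDTA. Spin in a vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 hours and 28,000 for 3.5 hours.
7. Take about 20 fractions. Dialyse and sequence the heavy-light (copied) and heavy-heavy (uncopied) DNA.
8. Make sure early heavy-light reads centre on origins and advance similarly in both strains. For DNA age, divide the one-sided distance enclosing half the reads at isolated origins by fork speed, about 1.6 kb/min in S. cerevisiae.
9. Compare promoter-aligned peaks between fractions, and check spacing against dinucleosome sizes.

Expect only about sixfold enrichment, and no access to the first five minutes or so of maturation.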